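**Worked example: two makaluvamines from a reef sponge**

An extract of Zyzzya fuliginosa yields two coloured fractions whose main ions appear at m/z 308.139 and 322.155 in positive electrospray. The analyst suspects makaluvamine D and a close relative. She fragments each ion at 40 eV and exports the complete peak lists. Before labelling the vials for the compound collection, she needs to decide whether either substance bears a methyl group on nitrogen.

Align the spectra and test whether the precursors' CH₂ difference persists in fragments containing the core. A protonated core at 202.0975 in the heavier compound, against 188.0818 in the lighter, supports a tentative N-methyl assignment. An ion at 201 does not, because unmethylated makaluvamine D produces it by retaining a side-chain carbon.

Searching for departing •CH₃ or CH₄ cannot settle the matter, since the methyl-free pyrroloiminoquinone skeleton apparently reorganises and releases both. Experience with these shifts is limited, so check against authentic spectra acquired under matching conditions.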